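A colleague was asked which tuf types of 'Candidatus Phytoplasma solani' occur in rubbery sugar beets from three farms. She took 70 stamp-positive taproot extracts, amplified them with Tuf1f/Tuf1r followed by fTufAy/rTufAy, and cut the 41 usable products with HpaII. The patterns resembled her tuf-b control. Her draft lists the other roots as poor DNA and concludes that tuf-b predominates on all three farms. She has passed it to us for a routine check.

Rerun the 29 untyped extracts with fusAF1/tufBR1 followed by semi-nested fusAF2/tufBR1, and add a TaiI digest for every product. The standard primers can leave close to half of infected beets untyped, whereas adding this system can bring coverage close to complete. Her blank lanes do not establish that the DNA is poor.

1. Keep the strong 940 bp products. For absent or very weak bands, change primers before repeating reactions or extracting again.
2. Amplify the original extract with fusAF1/tufBR1, then use that product in a round with fusAF2/tufBR1. Reasonable starting amounts are 20 ng DNA and 0.4 µM of each primer in 25 µL, with 1 µL of a 1:30 dilution carried between rounds. Choose annealing temperatures by gradient on a known positive, and check products on 1% agarose.
3. Digest old and new products with HpaII at 37°C and, in separate tubes, TaiI at 65°C. HpaII cannot tell tuf-d from tuf-b, and tuf-d can be the majority type in beet, so her conclusion could reverse.
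4. Run the digests on 8% polyacrylamide beside tuf-a, tuf-b and tuf-d references. Each primer system needs its own references because the products differ in length.
5. Sequence to separate tuf-b1 from tuf-b2, starting with tuf-b roots whose stamp sequence lies in the nettle-associated tuf-a cluster.
6. Sequence each multilocus genotype and some random roots from each farm, trimming longer sequences to the fTufAy/rTufAy region before alignment. Recheck tuf-d calls paired with any stamp genotype except STOL.
7. Give the number typed by each system. Retain roots that fail both as partial genotypes, since they may hold stamp diversity found nowhere else.

Experience with the rescue is limited, and it has not been compared with diluting or cleaning extracts. Her own counts will show how well it works locally. She should test it on some previously successful extracts before adopting it as her sole assay.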